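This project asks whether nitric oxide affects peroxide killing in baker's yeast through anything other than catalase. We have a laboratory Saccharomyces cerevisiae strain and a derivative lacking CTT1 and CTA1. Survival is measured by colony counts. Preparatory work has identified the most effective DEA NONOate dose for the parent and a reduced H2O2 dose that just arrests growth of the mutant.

We will retitrate the donor downward in the mutant, alongside peroxide. In catalase-deficient E. coli, sensitization through respiratory arrest saturates early, so protection by excess NO can mask it. There, 0.06 mM donor sensitizes to 0.5 mM H2O2, while 0.6 mM does little. That evidence covers one background and medium at high peroxide, and yeast should behave similarly only if NO also protects it.

We will find the lowest donor dose that stops oxygen consumption at our pH and in our vessels. Zero, one, 2.5 and five times that dose, plus the parental optimum, will be crossed with zero, 0.5, one and 1.5 times the growth-arresting peroxide dose. The low donor doses take priority.

Our endpoint is I = log10[S(both) / (S(donor) × S(H2O2))], where S denotes surviving fraction. Negative values indicate sensitization, and positive values indicate protection. Curves against donor dose will be allowed to reverse direction. Any sensitization will be retested in a respiration-deficient derivative. We will report no detectable additional target only if no pair sensitizes.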